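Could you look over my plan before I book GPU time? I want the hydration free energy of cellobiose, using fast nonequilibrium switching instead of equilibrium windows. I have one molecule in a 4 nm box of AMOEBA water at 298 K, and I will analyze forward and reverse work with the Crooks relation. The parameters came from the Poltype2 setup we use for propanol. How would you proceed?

Start with the parameter file, since better switching cannot repair the energy model. A propanol setup probably shrinks hydroxyl oxygen quadrupoles to 0.7 or 0.6. That suits small alcohols, but the weakened hydrogen bonding adds up in sugars. Expect glucose to be underhydrated by 4–6 kcal/mol, with roughly 3 more lost per added residue.

1. Compare the final quadrupoles with the unscaled gas-phase set. If 0.7 was applied, divide all affected components by 0.7. Add no scaling to hydrogens.
2. Validate on β-glucose, particularly if your multipoles did not come from grid-based distributed multipole analysis. Aim for about −26 kcal/mol. Sugar reference energies are uncertain, so also look for about 11 hydrogen bonds to water.
3. Obtain each cellobiose switching-off free energy from your work distributions. Subtract both aqueous terms, electrostatic and van der Waals, from the vacuum electrostatic term. Expect a value a little beyond −40 kcal/mol.
4. Take errors from three independent repeats.

Revalidate before going above about 0.5 mol/kg, because full quadrupoles make diffusion worse in concentrated solutions. Leave your propanol parameters scaled.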